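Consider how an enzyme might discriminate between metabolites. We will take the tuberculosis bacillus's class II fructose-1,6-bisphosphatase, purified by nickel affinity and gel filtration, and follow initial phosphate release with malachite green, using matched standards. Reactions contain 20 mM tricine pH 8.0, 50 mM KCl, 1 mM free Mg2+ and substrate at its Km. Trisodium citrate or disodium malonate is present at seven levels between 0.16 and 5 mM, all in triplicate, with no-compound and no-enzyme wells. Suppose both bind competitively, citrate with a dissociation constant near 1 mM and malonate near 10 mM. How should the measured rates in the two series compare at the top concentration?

I'll begin with what competition alone predicts. With substrate at Km, the rate relative to the no-compound wells is 2/(2 + I/Ki). At 5 mM, citrate gives 2/7 and malonate gives 2/2.5.

Could the additions shift the pH enough to slow the enzyme themselves? Free citric acid at 5 mM would overwhelm much of a 20 mM tricine buffer, but these are the fully neutralised sodium salts. Their highest pKa values are about 6.4 and 5.7, so they take up very few protons at pH 8.0, where tricine buffers well. I'd expect a shift of a few hundredths of a unit at most, far too little to matter.

Citrate also chelates the magnesium that this enzyme needs. If 1 mM were the total magnesium, 5 mM citrate would leave roughly a tenth or less of it free and could greatly exaggerate inhibition. However, the condition is 1 mM free Mg2+, so that loss is already compensated, with total magnesium necessarily rising along each series.

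Finally, citrate can complex molybdate and interfere with malachite green colour development. Standards matched for compound concentration account for a changed response, and the no-enzyme wells account for background phosphate, so I don't expect the readout to distort the comparison.

At 5 mM, I therefore expect about 29% of the control rate with citrate and about 80% with malonate, or roughly 71% and 20% inhibition. The malonate reactions should run about 2.8 times as fast as the citrate reactions.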